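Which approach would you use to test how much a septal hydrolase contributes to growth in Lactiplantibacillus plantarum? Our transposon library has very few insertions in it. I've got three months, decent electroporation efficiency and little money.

I'd use inducible CRISPR interference. Sparse insertions suggest that the gene is important or essential, and a knockdown gives you a measurable phenotype either way. It also lets you build the strain with repression off, limiting selection for suppressors. Systems have been published for L. plantarum, so request the plasmids and your main expense will be oligos.

First look at the insertion map. A short gene or few available target sites could explain the gap, while chaining mutants can be underrepresented despite growing reasonably well.

- In the first month, clone three guides against the non-template strand near the start of the gene, plus a non-targeting control. Use inducible dCas9, such as a sakacin-controlled pSIP system, and freeze three transformants per guide straight away.
- In the second, run growth curves in MRS across an inducer series, starting with 0 to 25 ng/mL peptide for pSIP. Dilute back to keep cells growing for at least ten generations, because existing enzyme must be diluted out. Confirm knockdown by RT-qPCR.
- In the third, repeat the informative conditions and complement with a copy recoded to escape the guide. This matters especially in an operon, where downstream genes will also be silenced.

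Report growth rate relative to the non-targeting control at the same inducer concentration, together with chain length and cell shape. Don't rely on colony counts, since a whole chain forms one colony and a separation defect can look like killing. If cultures settle or clump, check optical density against dry weight. Leaky dCas9 expression can also produce a phenotype before induction, so compare the uninduced strains too.

If strong knockdown is well tolerated, a clean deletion by double crossover gives the better measure of complete loss, although it may take six weeks or more. Freeze and measure several independent isolates immediately, including tiny or sticky colonies, because a separation mutant's growth and chaining defects may fade within a few passages, even without a detectable suppressor. To see whether yours do, compare the earliest stocks with descendants passaged at least five times, and take the earliest as your best estimate. If polarity is the obstacle, an in-frame deletion covered by an inducible copy is cleaner, but you'd need to start it early.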